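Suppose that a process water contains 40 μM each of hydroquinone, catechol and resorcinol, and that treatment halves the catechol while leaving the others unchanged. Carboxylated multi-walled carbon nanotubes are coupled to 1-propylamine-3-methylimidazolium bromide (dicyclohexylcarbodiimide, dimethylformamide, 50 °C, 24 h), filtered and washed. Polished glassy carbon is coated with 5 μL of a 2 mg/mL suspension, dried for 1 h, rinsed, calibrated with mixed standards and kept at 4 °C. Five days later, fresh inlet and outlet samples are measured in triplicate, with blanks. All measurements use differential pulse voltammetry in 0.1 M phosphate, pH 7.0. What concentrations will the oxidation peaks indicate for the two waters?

The peaks will indicate about 40 μM of each compound at the inlet, and about 40 μM hydroquinone, 20 μM catechol and 40 μM resorcinol at the outlet. Hydroquinone and catechol oxidise roughly 0.1 V apart on this kind of electrode, with resorcinol well beyond them, so at these similar concentrations each can be read separately.

Could five days of storage have spoiled the calibration? The nanotubes are insoluble, the ionic liquid is attached through stable amide bonds, and the electrode was kept cold. Any drift is likely to be only a few percent, and would affect both waters alike. The halving of catechol will show clearly.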